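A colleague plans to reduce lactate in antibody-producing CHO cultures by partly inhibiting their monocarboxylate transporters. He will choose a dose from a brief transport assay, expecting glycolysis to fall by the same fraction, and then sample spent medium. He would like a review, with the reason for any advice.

Reduced transport doesn't guarantee reduced production. Glycolytic pancreatic cancer cultures maintain output under partial inhibition. The reason is unsettled: tolerated lactate accumulation might restore efflux, or permeability might recover. Other labs see lasting decreases in other cell types, so CHO cells need testing directly.

Follow lactate output per cell with and without drug, and repeat the transport assay after prolonged exposure. Before attributing any decrease to export, test lactate tolerance at matched pH and measure intracellular pH, since acidification is known to slow glycolysis. Adopt the dose only if output stays down.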